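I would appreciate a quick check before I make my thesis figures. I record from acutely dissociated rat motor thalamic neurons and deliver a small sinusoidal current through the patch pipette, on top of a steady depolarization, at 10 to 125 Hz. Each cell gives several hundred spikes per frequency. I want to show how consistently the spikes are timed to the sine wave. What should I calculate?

Calculate the conventional phase-locking value, |mean(exp(iθ))|, from each cell's spike phases θ at each frequency. Thalamic cells need an additional doubled-phase score when pathways driven on opposite half-cycles converge on them, as probably happens during cerebellar tACS, because two opposing peaks cancel. Your neurons are dissociated and receive one current that depolarizes them once per cycle, so that cause is absent. Show the phase histograms, run Rayleigh tests corrected for the number of frequencies, and plot locking against frequency. For bursty cells, check chance levels with unrelated false cycle lengths.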